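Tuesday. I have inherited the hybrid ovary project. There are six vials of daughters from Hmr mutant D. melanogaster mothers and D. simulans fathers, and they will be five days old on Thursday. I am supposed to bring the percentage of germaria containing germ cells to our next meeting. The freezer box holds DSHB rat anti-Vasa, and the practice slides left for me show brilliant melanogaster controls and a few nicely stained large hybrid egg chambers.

What would a dark germarium actually tell me? This monoclonal binds melanogaster Vasa but not simulans Vasa, and in such hybrids only the simulans protein has been detectable through stage 3. I could be calling nearly every occupied germarium empty. The practice slides cannot reassure me, because the controls are pure melanogaster and older hybrid chambers do make melanogaster Vasa.

So my first job is to get a polyclonal and confirm that it stains germaria from each parental species. I will count with that, setting exposure on hybrid germaria because they may be faint.

The evidence for the delay is qualitative and narrow, so I should check our flies by adding the monoclonal in another channel. Its miss rate will be the number of germaria positive only with the polyclonal divided by all polyclonal-positive germaria.

I still expect plenty of real loss, which I will confirm with Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes. At the meeting I will give occupied over total germaria, name the antibody and explain which ovaries I included.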